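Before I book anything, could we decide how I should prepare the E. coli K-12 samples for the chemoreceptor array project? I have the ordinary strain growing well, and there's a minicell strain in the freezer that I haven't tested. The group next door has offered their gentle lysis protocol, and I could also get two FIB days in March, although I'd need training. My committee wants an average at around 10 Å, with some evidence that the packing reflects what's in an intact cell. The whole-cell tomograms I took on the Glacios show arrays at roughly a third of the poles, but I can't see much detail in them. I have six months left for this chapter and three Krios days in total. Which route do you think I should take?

I'd use gentle lysis for the average and intact cells to validate the packing. Lysed cells are thin enough to give you a realistic shot at 10 Å, although that remains ambitious in six months.

1. Spend the first month optimising lysis on the Glacios. Freeze promptly with 10 nm gold, looking for ordered arrays in ice under about 150 nm. Growth in tryptone broth at 30 °C to mid-log phase, starting from a soft agar swarm edge, should improve array frequency.
2. Give the minicells two weeks in parallel, checking motility, arrays and whether you can enrich cells under about 400 nm.
3. Use one Krios day in month two for a pilot, at about 1.5 to 2 Å per pixel, with dose-symmetric 3° steps and 120 e⁻/Å² total. Process it before collecting more.
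4. By month four, spend the second day on lysed cells and split the third between those and intact cells. Compare the roughly 12 nm hexagonal spacing and low-resolution averages, since lysis can disturb packing.

Minicells make the better intact control if they work, and become your main route if lysis disrupts the arrays. Otherwise, your existing tomograms may supply the spacing.

I'd skip the FIB days, because two days including training are unlikely to yield enough polar arrays.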